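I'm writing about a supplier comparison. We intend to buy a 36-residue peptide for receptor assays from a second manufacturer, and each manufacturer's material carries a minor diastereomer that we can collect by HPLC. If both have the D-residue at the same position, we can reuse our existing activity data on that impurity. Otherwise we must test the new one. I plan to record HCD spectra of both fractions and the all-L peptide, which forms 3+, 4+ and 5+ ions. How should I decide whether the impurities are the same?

Two different epimers can give matching spectra if you fragment a charge that does not reveal their sites, however good the coverage. Liraglutide shows this: central D-residues produce gains in nearby doubly charged y ions at 4+, but are not revealed by the complete fragment set at 3+. It is an open question whether your peptide gives such markers, so begin there.

1. Obtain a version of your peptide with one known D-residue near the middle.
2. Run it and the all-L form at 3+, 4+ and 5+, scanning collision energy for each. Expect lower charges to need more energy. Include separate all-L runs.
3. Collect 20 spectra per sample and condition. Match b and y ions within 10 ppm, treating each fragment charge separately.
4. Divide every intensity by the sum of matched fragments in its spectrum. Subtract the all-L values, t-test the differences and plot them along the sequence.
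5. Choose the charge and energy at which a fragment near the known site differs significantly from all-L, without differing between the all-L runs. Prefer contrast to raw signal. If nothing passes, stop and use another method.
6. Collect both impurities as cleanly as you can, since all-L carryover weakens the marker. Measure each against the reference at the chosen setting.
7. For a significant gain in y(n), take residues 36 − n and 35 − n as first candidates. This offset derives from a few known liraglutide sites and may not hold for yours.
8. Have the candidate epimers synthesised and compare them with both fractions under the same conditions.

Two flat profiles show neither that the impurities are identical nor that they lack a D-residue. Even at its informative charge, liraglutide gives no clear marker for several positions towards its ends.

Reuse your activity data only if standards confirm the same position in both impurities. Otherwise, test the new supplier's impurity.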